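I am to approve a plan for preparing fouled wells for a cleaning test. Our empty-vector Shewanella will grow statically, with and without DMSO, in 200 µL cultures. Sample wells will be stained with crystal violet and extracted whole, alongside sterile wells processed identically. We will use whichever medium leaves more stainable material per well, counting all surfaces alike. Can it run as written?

Dye sticking to bare plastic is the obvious concern, but the sterile wells let me subtract it.

What catches my eye is the merging of different surfaces. A steady component makes a change elsewhere look proportionally smaller, which misleads anyone asking about the part that changed. Here DMSO can add biofilm mainly to the bottom, while the vector can fatten the air–liquid ring enough to obscure a twofold effect. That may well happen in our plates.

But I am not asking whether respiration promotes attachment. Our criterion is total material, and the ring legitimately counts. If it makes the totals nearly equal, either medium will serve.

I'll approve it unchanged. We will dissolve ring and bottom together in 250 µL of 30% acetic acid, read at 590 nm, subtract the blanks and choose by the mean across independent cultures.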